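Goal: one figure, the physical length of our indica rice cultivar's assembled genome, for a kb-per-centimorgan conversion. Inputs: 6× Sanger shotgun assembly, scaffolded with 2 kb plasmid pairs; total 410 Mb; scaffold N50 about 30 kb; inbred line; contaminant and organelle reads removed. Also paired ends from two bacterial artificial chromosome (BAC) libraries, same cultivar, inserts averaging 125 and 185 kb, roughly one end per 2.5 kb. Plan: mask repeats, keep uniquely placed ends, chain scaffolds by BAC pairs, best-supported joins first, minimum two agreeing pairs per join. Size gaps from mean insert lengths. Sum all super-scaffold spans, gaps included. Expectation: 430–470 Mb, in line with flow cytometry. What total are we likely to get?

The starting 410 Mb is credible. Inbreeding limits duplicate haplotypes, and contaminant and organelle reads have been removed. Unique placement and two agreeing pairs should exclude most false joins, while scatter around the mean insert lengths should largely average out.

The harder question is which scaffolds get joined. Half the assembly lies in pieces shorter than about 30 kb, whereas the BAC ends lie 125 or 185 kb apart. A pair will therefore usually skip its scaffold's immediate neighbours and land several scaffolds away. The join is correct, as is its gap of roughly 100 kb, but most of that gap is sequence already present in the assembly.

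Nothing in the plan puts the skipped scaffolds into those gaps. They remain singletons or form separate chains interleaved with the first. Taking the best-supported joins first does not help, because short adjacent scaffolds cannot share a BAC pair. Summing the spans then counts the same region once as sequence and again as gap in one or more other chains.

Would there be enough joins to matter? One end per 2.5 kb gives a 30 kb scaffold about twelve ends, so many larger scaffolds should meet the threshold even after masking. There are several thousand such scaffolds. Just 600 joins at 100 kb each would take the total to 470 Mb, and 3,000 to 6,000 would add 300 to 600 Mb.

I would therefore expect roughly 700 Mb to 1 Gb, with the exact figure uncertain but substantial inflation very likely. The kb-per-centimorgan conversion would be inflated in proportion, so I cannot support the summation as proposed. Instead, use the BAC distances jointly to position scaffolds on shared coordinates, allowing them to fill gaps and merging interleaved chains, and then count each interval once.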